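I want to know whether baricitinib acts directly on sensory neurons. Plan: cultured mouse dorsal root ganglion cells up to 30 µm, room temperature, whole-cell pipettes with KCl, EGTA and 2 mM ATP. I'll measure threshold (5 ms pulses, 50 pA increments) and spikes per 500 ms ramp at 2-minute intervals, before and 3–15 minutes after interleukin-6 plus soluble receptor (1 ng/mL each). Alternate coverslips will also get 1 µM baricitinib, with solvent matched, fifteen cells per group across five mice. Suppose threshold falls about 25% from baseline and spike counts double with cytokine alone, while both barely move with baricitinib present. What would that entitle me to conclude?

The step that solvent matching cannot check is whole-cell recording itself, since dialysis and repeated stimulation can shift excitability over fifteen minutes. But your baricitinib cells undergo the same procedure and stay steady. For drift to explain the result, it would have to double firing and also be prevented or almost exactly offset by baricitinib. That is much less likely than a JAK inhibitor blocking a cytokine that signals through JAKs. Recordings with solvent alone and baricitinib alone would close that small gap.

The other hidden step is the route of action, because these cultures contain glia that can also respond to interleukin-6 with soluble receptor. A glial relay would have to deliver enough mediator within minutes despite dilution into the bath. Sensory neurons carry gp130 and JAKs themselves, so direct action is the likelier explanation, particularly if you patch cells free of adhering glia.

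You could conclude that 1 µM baricitinib largely prevents acute interleukin-6-induced sensitisation of small cultured mouse sensory neurons, provided the baselines are comparable and the changes differ between groups. That supports a direct neuronal action, most plausibly through JAK inhibition. It would not establish reversal of existing sensitisation or pain relief at clinical exposures.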